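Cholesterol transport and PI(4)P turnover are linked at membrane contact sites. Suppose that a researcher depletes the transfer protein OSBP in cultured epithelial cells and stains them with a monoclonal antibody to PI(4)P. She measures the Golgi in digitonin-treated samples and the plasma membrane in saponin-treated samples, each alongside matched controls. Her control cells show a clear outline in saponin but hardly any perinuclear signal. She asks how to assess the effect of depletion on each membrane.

The interpretation of a lipid stain begins with the identity of the detecting molecule. Purified SNAP-P4C, applied in ice-cold 0.5% saponin after warm paraformaldehyde and glutaraldehyde fixation, displays the Golgi, endosomes and plasma membrane at once. Anyone using it with a separate detergent for each organelle gives up within-cell comparisons for no reason, and a dark Golgi in their controls would deserve investigation.

Here the detecting molecule is a monoclonal antibody, the class of reagent for which the paired protocols were developed. Faint Golgi staining in saponin is expected and does not mean that the organelle lacks PI(4)P. Why antibodies and recombinant domains behave differently remains unsettled.

The researcher should thus proceed conventionally. She outlines each organelle with an independent marker and measures its mean intensity above background. She then compares depleted with control cells, taking Golgi values from the digitonin series and plasma membrane values from the saponin series. Repeating this across independent depletions, with constant imaging settings within each series, estimates the change in accessible lipid at each site.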